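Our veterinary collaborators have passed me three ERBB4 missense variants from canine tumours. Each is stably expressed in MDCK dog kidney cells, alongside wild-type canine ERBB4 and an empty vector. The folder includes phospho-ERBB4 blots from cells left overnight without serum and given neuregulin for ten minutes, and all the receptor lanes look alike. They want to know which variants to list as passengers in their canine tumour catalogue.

I can't list any yet. An activating receptor can match wild type after brief starvation and a ligand pulse, then pull ahead after days of deprivation. I need lysates from the conditions I would use to test growth.

Eight days without EGF, with serum retained, works in human MCF10A cells, but the evidence is narrow and may not transfer to dog cells. I'll first compare wild type with the canine counterpart of the known activator S303F, withdrawing serum as far as MDCK cells tolerate and sampling on, say, days 1, 2, 4 and 8. I'll choose a duration that reproducibly separates them.

Then I'll confirm expression in early-passage lines and deprive the whole panel for that long, with and without continuous 50 ng/mL neuregulin-1β, measuring growth alongside. I'll divide each phospho/total ERBB4 ratio by wild type's in the same medium and report total receptor too.

A reproducible excess means activating. Negatives count only if my positive control separates, and they still need a second cell model. Meanwhile, the catalogue should say "undetermined".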